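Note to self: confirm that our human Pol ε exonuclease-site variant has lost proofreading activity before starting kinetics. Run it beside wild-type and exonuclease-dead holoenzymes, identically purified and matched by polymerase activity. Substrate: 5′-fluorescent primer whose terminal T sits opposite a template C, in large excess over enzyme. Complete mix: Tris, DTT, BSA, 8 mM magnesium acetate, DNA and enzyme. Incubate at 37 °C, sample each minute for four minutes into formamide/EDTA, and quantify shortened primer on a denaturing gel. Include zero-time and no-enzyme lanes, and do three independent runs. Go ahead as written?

A terminal T opposite C is a true mismatch and a suitable substrate for the Pol ε exonuclease. With the label at the 5′ end, removal of nucleotides from the 3′ end leaves visible shorter products, and 8 mM magnesium supplies the required metal. Formamide and EDTA stop the reaction and allow the strands to separate.

The likeliest way to be misled despite well-behaved controls would be for the variant to retain its nuclease but do something else with the primer. Some exonuclease-site variants extend mismatches readily, and extension or resynthesis after excision would conceal shortened products. That requires dNTPs, however, and the complete mix contains none. There is also no added pyrophosphate to shorten the primer by reversing polymerization. A generally inactive preparation could mimic a proofreading defect, but matching by polymerase activity addresses that, while the identically purified exonuclease-dead enzyme reveals nuclease carried through the purification.

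The large DNA excess means that the signal depends on repeated turnover. If release of DNA limits the wild-type rate, a moderately slower excision step could look nearly normal. That limits how finely the gel can rank partial defects, but it would not make an enzyme that has lost its exonuclease look active, and measuring residual rates is the job of the kinetics that follow. Four minutes could likewise miss a trace of activity, yet clear wild-type digestion beside a variant resembling the dead control would still establish a severe loss. If there were too little turnover to judge, the wild-type lanes would make that obvious. The zero-time and no-enzyme lanes account for truncated primer and background degradation, and three runs will show whether the difference is reproducible.

The reaction isolates the activity in question, and the comparisons are sufficient for a confirmation before detailed measurements. Go ahead as written.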